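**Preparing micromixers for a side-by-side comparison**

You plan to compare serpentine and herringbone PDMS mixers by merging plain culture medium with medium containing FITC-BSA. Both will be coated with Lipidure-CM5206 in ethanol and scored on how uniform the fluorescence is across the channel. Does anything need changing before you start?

**Possible fault:** Like untreated PDMS, channels coated from ethanol can collect albumin. Wall fluorescence then contaminates the mixing score.

**Remedy:** Apply the polymer at 0.5 wt% in 1:9 (v/v) ethanol/chloroform. Less albumin sticks, and the blocking withstands several rounds of fixation, ethanol washing and heat sterilisation. Handle the toxic solvent in a fume hood, and try brief contact on a spare mixer to see whether swelling deforms the grooves or lifts the bond.

**Action:** Coat both designs from the mixture and dry them thoroughly before ranking them.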